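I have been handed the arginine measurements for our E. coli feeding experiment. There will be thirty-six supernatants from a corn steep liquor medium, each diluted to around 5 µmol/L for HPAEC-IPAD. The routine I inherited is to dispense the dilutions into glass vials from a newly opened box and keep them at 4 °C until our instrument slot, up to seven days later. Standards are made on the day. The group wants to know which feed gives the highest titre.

What catches my eye is a week in unwashed glass at only 5 µmol/L. My instinct would be to worry about adsorption, but the likely error is upward. Arginine is barely retained, and something apparently released by glass elutes with it. I should expect roughly half a micromole per litre of false arginine at first and two or three after a week. That could inflate my oldest samples by about half and reorder the feeds. Fresh standards would miss the growth.

First, I will use polypropylene for samples, standards and blanks, remembering that it may give a slight, stable negative signal. If glass proves unavoidable, I will soak it in detergent for 12 hours, rinse it thoroughly with pure water and dry it at 80 °C. That cleans up fresh blanks, but I cannot assume it lasts through storage.

Second, I will inject water from each vial type, both fresh and after seven days at 4 °C. The evidence on size is thin and the substance is unidentified, so I need my own numbers. I will convert each peak to apparent arginine, b, and estimate the bias as 100 × b/C percent for true in-vial concentration C. Staying under 5% needs C above 20b, which here means b below 0.25 µmol/L.

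Third, I will dilute into a verified range, such as 1.5–30 µmol/L with a quadratic fit, and rerun standards regularly because the electrode loses response within days.

Fourth, I will run uninoculated medium alone and spiked at three levels, aiming for 90–110% recovery. Matching retention times and tight replicates cannot exclude co-elution.

Finally, I will check any medium peak independently. Corn steep liquor can give false arginine that cells seem to consume, so I cannot subtract a constant. Reversed-phase separation with a gradient of 0.4% heptafluorobutyric acid and acetonitrile and charged aerosol detection would serve, using less diluted samples to clear its quantification limit of about 10 µmol/L.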